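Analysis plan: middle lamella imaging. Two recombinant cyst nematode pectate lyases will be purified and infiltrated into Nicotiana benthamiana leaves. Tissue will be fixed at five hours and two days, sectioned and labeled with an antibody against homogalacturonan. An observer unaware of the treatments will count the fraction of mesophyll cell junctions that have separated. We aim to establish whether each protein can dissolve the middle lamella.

Each protein will first be assayed on polygalacturonic acid from pH 3.8 to 10, then dialyzed into a phosphate-free buffer near its optimum. It will be infiltrated at 0.3 to 0.5 mg/mL, with that buffer alone in an adjacent patch. The primary outcome is the paired difference in separated junctions, reported with the buffer.

We avoid routine PBS because it can mask maceration: at least one nematode lyase that disintegrates these leaves within hours at pH 3.8 merely yellows them in PBS. Intact junctions will count as a negative only when the enzyme was delivered near its optimum.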